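A developmental biologist would assume that identically stained tadpole tails can be compared directly. But RNA probes enter the notochord, the tail's stiff core, easily after cutting and poorly after healing. Fading colour can thus imitate falling gene expression.

A cellulose analyst may equally trust one acid treatment for every powder. Agglomerated grades yield too little glucose, probably because their interiors stay out of reach. In both fields, uniform handling cannot ensure that the reagent gets in.

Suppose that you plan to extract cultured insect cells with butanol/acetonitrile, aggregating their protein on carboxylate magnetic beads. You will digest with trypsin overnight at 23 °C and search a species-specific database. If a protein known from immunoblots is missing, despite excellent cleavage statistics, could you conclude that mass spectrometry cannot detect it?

Your target will be embedded when the reagent arrives, and embedded targets tend to be underreported. Trypsin stands in for probe or acid, and the aggregate may behave like the sealed notochord or powder clump. You could abandon a measurable protein.

On unmodified silica, heat-stable rapid trypsin at 60 °C identifies about a quarter more proteins, probably by improving access. Overnight digestion gives fewer missed cleavages, but that statistic omits whatever stays behind. Your beads are untested, so check directly. Digest four equal portions overnight and four with rapid trypsin in its buffer, at 1:25 enzyme:protein for 60 minutes at 60 °C. Look for your protein, and choose by total identifications and sequence coverage.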